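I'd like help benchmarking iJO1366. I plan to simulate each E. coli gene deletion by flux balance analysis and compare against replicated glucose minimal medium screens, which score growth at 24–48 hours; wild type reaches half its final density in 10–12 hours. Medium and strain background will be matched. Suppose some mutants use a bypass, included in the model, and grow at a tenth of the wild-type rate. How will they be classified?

Flux balance analysis asks whether a network can make biomass at steady state, with no deadline, whereas a screen asks whether growth is visible by a set time. At a tenth of the wild-type rate, these mutants need roughly 100–120 hours to reach half their final density, somewhat less if lag is a large part of the wild-type time. By 48 hours they will have managed only a few doublings.

The screens will therefore probably call these genes essential, while the model, with a low growth cutoff, calls them dispensable. They will look like model errors although the bypass is real. Regrow these mismatches for at least a week before removing any reactions.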